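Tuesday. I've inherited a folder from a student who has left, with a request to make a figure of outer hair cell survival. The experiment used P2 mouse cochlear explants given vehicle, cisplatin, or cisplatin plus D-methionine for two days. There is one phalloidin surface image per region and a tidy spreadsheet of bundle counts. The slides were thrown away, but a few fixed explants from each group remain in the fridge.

What do these counts actually tell me? They show that a bundle was present. After cisplatin, a bundle can outlast the body it belonged to, so some of my apparent survivors may be decapitated remnants. Recounting the same surface pictures cannot reveal which ones.

For now I'll plot 100 × mean treated bundles / mean vehicle bundles, region by region, and label the axis "Bundles remaining (% of control)." The legend will say that this may somewhat overestimate survival after cisplatin. I'd guess the excess is several percent, but that is too uncertain to subtract.

The spare explants offer a real answer. I'll stain them for myosin VIIa and actin, take stacks, and trace each bundle downward slice by slice. Only those attached to their own body go into the intact count, in vehicle cultures too. I'll note bundleless bodies separately, since they could be alive. Dividing treated by vehicle intact means will give me intact survival for those explants. If the D-methionine benefit is small, I want that check before anyone calls it rescue.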